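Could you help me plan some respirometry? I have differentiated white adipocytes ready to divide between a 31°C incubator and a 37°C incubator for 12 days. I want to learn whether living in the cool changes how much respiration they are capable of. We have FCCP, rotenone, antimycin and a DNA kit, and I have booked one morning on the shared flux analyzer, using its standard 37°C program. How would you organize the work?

Book a second run at 31°C, and put both culture groups in each run.

Expect basal respiration to be roughly 2.5 times higher in the adapted cells at either setting. Their higher FCCP maximum, however, can be plain at 31°C and vanish at 37°C. Warming seems to drive them close to their ceiling, while the controls also speed up. Your single run could therefore suggest that adaptation consumed reserve and built no capacity.

1. Prepare a plate for each assay temperature. Culture its cut halves in the separate incubators and rejoin them for measurement. Replating adapted cells onto adhesive-coated wells, inverted overnight, gives more even cell numbers but risks dedifferentiation.
2. Equilibrate each plate without CO2 for about 90 minutes at its assay temperature.
3. Record initial rates, add FCCP, and finish with rotenone and antimycin. Start at 1 µM FCCP and titrate in all four conditions.
4. Subtract each well's inhibitor-resistant rate from its initial rate for basal respiration, and from its FCCP peak for maximal respiration. Avoid a pooled background, since it can be higher in adapted cells at 31°C. Spare capacity is maximal minus basal.
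5. Normalize to DNA, because cell numbers will drift.
6. Compare the groups within each run, and test the interaction of culture and assay temperature for each parameter. Suspect a hidden gain if basal divided by maximal approaches one in the warmed cells.
7. Corroborate any gain with the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration in isolated mitochondria, and respiratory complex subunits.

If you cannot get the second booking, report the basal result and explain that matching maxima at 37°C leave capacity and reserve undecided. This advice rests on mouse adipocytes from one laboratory, and what limits the maximum is unknown, so let your own four conditions establish how large the effect is.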